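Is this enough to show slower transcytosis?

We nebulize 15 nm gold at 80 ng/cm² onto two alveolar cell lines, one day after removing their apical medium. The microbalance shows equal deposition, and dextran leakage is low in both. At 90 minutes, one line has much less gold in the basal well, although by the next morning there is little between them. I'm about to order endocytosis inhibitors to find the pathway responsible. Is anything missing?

Measure how deep the liquid is on each line at the moment you would expose it. A day after draining, one line may be almost dry while another sits under tens of micrometres of fluid. The same deposit is then more dilute and farther from the cells, which could produce your early gap without any difference in transcytosis.

Grow about ten spares per line and don't use them for dextran. Remove their medium exactly as for the exposed inserts, logging the time. If your pores are 3 µm, gently scrape any cells off the bottom. A day later, draw off the surface fluid with a micropipette, adding no rinse. Calculate depth (µm) = 10 × volume (µL) / area (cm²), with a mean and standard deviation. Pipetting stops working below roughly 10 µm, so state that limit or turn to a confocal microscope.

Next, measure how much liquid a nebulizer run leaves and include it in the depth. At your dose, the initial concentration in µg/mL is 800 divided by total depth in µm. Compare that between lines.

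Try a few other doses too, because gold concentrated in a shallow film may clump. Work where the basal signal is quantifiable and the percentage crossing doesn't change with dose in either line.

For the repeat, wash beneath the inserts and replate them immediately after exposure to exclude stray aerosol. At 90 minutes and the next morning, rinse each surface twice and analyse those rinses, the cells and the basal medium separately. Compare the sum with gold deposited in empty wells, allowing that around a quarter may go missing.

If your slow line has more fluid and more gold in its early rinses, hold off on the inhibitors. Depth is a plausible but unproven cause, with no validated correction factor, so change it deliberately, confirm that the barrier holds, and see whether the delay moves with it.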